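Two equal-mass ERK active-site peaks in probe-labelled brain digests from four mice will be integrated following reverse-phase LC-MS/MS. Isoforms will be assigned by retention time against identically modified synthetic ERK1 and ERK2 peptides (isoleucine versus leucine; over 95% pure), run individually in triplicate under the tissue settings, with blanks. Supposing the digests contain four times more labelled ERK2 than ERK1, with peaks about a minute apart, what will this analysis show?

The analysis will show two resolved peaks, with the one matching the ERK2 standard having about four times the area of the one matching ERK1. ERK2 will therefore account for roughly 80% of the combined signal and ERK1 for roughly 20%, with some scatter among the four mice.

Leucine and isoleucine have the same mass, and routine fragmentation does not distinguish them, so the assignment rests on chromatography. Retention times can shift between a clean standard and a brain digest, but a swap would require the peptides to reverse their elution order, or a shift to be so large that one peak was taken for the other. Drift on the same column and gradient is typically seconds to a few tens of seconds, and it moves such similar peptides together. With both peaks present in each digest, about a minute apart, their order and spacing will identify them. The triplicate standards will show the run-to-run variation, the blanks will reveal any carryover, and impurities below 5% will not obscure either standard's main peak.

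The areas can be compared directly because the peptides carry the same modification, differ only by an isomeric residue and elute in nearly the same solvent, so they should ionise with similar efficiency. We will calculate the ratio within each mouse and report the mean and spread, reading a value near 4:1 as four times more probe-labelled ERK2 than ERK1.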